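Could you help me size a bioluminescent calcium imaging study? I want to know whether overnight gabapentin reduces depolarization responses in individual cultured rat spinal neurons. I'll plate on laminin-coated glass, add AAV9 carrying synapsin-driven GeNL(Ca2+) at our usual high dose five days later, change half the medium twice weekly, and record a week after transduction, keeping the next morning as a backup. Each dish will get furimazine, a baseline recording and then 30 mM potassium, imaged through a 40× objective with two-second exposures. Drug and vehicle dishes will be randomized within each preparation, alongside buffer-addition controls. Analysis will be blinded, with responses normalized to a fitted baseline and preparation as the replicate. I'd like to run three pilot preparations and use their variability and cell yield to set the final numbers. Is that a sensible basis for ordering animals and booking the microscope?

The main uncertainty is whether single neurons will give enough light in two seconds. AAV9 can express slowly in culture, and a high dose can stress cells or produce enough sensor to buffer calcium. However, the dose is familiar to you, a week is a reasonable interval, and both arms share these burdens. Potassium responses should last several frames, and usable cell yield is exactly what your pilot measures.

Furimazine brings solvent with it and its signal decays, but exposure is brief and your fitted baseline should handle smooth drift. Adding potassium also stirs fresh substrate over the cells, which could brighten them without any calcium entry. Your buffer additions would reveal that. Potassium will release transmitter too, so the response includes network activity as well as direct calcium influx. That limits claims about mechanism, but still answers the question you asked.

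Gabapentin can affect synapse formation as well as channel trafficking, and either would count as a real overnight effect. Amino acids in the medium compete for its uptake and might weaken that effect, although I see no reason to expect them to abolish it. The backup morning could lengthen exposure, but drug and vehicle dishes from one preparation would move together, preserving the comparison.

I am more confident that three preparations will establish yield and recording time than that they will pin down variance. With so few, the true standard deviation could quite plausibly be twice your estimate.

So yes, run the three pilots as designed. When you order animals and book the microscope, calculate from the smallest reduction you would care about, using a cautious upper estimate of how much the drug-minus-vehicle difference varies between preparations.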